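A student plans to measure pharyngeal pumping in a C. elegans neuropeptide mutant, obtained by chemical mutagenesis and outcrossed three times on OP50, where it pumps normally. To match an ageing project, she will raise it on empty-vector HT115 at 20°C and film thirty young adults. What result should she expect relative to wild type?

Model answer: The stock is known to be normal only in a different environment. Laboratory lines carry unrecorded losses, whose effects get assigned to whatever is being studied. One popular streptococcal strain, for instance, lacks its relatives' DNA-methylating system and so misrepresents their expression of a gene. Her worms may well pump normally, but a hidden loss could slow them and falsely implicate the neuropeptide.

Specifically, a background mutation in the copper importer chca-1 is nearly silent on OP50, yet reduces pumping and greatly delays growth on HT115 without RNAi. She should compare several outcrossed lines with wild type and an independent null on both diets, starting from bleached eggs because 1% OP50 can mask the defect. She should film only lines that agree with the independent allele on pure HT115.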